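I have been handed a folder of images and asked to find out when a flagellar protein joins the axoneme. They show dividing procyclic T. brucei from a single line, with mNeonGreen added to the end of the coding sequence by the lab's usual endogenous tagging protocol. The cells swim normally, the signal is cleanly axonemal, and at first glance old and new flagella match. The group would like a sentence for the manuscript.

My first impulse is to measure hundreds of cells, but that would only describe the fusion more precisely. Tagging this end replaces the 3′ untranslated region, which often controls expression, and might loosen interactions that hold a protein back. A late arrival could then fill both flagella evenly. The evidence for that is limited to a couple of related proteins, but neither tidy localisation nor healthy swimming rules it out for mine.

What I need most is an N-terminal mNeonGreen line that keeps its own 3′ untranslated region. For both lines, I will take cells with two kinetoplasts and one nucleus, subtract background, and calculate new-over-old intensity per micrometre, with the posterior flagellum as new. Then I will plot that against new flagellum length.

If both plots sit at one, I can argue for incorporation during assembly. If only the N-terminal plot falls below one, I will suspect late addition and seek an antibody for wild-type cells.

For now, my sentence is: "The C-terminal fusion enters growing axonemes, although the native protein may be added later."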